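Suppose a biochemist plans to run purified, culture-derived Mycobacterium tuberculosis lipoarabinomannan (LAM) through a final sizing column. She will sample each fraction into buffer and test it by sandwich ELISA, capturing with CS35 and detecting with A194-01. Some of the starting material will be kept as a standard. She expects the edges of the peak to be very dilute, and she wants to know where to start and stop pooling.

Begin with what makes a well turn blue. LAM must be held by one antibody and recognized by another, so the signal depends on how much is available for binding. As a simple model, write S = f(ac), where c is concentration, a is availability per unit mass, and f rises to a plateau.

Saturation then occurs at a concentration proportional to 1/a. Base-deacylated LAM saturates this pair at about an eighth to a tenth of the native concentration, so assaying untreated fractions gives up signal. The leading explanation is that esters cover epitopes, given that a third to a half of the arabinan termini bear succinate, although breaking up aggregates could also raise a.

The model assumes that an antibody holds the LAM. On directly coated polystyrene, deacylation makes the CS35 signal fall steeply, so the comparison must use capture. Pooling also depends on the foot of the curve, where blank noise matters, and a shift in saturation does not fix the detection limit. These points lead to the procedure.

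1. Split some standard. Treat half with 0.25 N NaOH, trying two hours at 37 °C first, then neutralize and desalt. Mock-treat the rest, and match the halves by recovered carbohydrate.
2. Coat wells with 10 µg/mL CS35 in PBS overnight at 4 °C, and block for 60 minutes with 1% BSA.
3. Add blanks and twofold dilutions in PBS from 12.5 ng/mL for 90 minutes at room temperature.
4. Washing between reagents, apply 250 ng/mL biotinylated A194-01, streptavidin-HRP for 25 minutes, and TMB.
5. Find each half's saturation point and, separately, its detection limit.

If saturation does not move, check recovery and confirm that the acylated arabinose HSQC peak near 4.85 ppm (¹H) and 79.2 ppm (¹³C) has vanished. If only saturation improves, locate the edges with untreated samples. If the detection limit improves enough to outweigh handling losses, treat a sample of every fraction, read it against treated standard, and set the pool boundaries from those values.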